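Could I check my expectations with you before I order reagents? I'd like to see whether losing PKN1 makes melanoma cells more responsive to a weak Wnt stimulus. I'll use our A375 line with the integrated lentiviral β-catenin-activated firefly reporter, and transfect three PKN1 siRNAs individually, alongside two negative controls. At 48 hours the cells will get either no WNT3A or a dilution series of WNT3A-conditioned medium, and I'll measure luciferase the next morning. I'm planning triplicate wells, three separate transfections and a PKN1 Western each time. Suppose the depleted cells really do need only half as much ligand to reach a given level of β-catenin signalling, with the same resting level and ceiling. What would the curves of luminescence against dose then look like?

Let's draw the control curve against log dose and give the depleted cells, at every dose, the signal that controls reach at twice that dose. We get the same curve moved left by 0.3 log units. For a simple hyperbolic response, doses giving 10%, 50% and 90% of the control range would now give about 18%, 67% and 95%.

Could the reporter hide that shift? Firefly luciferase turns over in a few hours, against roughly 16 hours of stimulation, so it has time to respond, and siRNA knockdown usually lasts through our reading at about 64 to 72 hours. The assay supplies excess substrate. Even if reporter transcription is nonlinear, equal signalling still gives equal light per cell, preserving the horizontal shift.

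Could we run out of stimulus? Conditioned medium may not be strong enough to reach the plateau, and WNT3A loses some activity overnight. However, similar fractional losses in both groups cancel, and a missing plateau only limits how much of the curve we see. Twofold dilutions from one batch, made up with control conditioned medium, should cover the rising portion.

We also read light per well, so cell number matters. If knockdown cost us 10 to 20% of the cells, a twofold gain in the linear range would become 1.6 to 1.8-fold. Erasing it would take about a 50% loss, which nothing here leads us to expect and which should be evident in the wells.

So we should expect curves with about the same baseline and plateau, with the PKN1 curves shifted roughly twofold to the left. If controls are half-maximal at 20% conditioned medium, depleted cells will be at about 10%. Weak doses should give about twice the luminescence above baseline, or more if the curve is steep, and the gap will close as we approach saturation.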